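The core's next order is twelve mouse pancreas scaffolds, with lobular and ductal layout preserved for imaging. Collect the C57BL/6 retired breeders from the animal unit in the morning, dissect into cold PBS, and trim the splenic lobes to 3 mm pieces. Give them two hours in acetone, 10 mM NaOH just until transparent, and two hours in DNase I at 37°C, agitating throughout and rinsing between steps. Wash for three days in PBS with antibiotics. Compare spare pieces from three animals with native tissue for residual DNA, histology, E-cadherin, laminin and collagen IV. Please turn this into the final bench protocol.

Retired breeders may have fatty pancreata, but trimming and acetone should cope with that, and 3 mm pieces are small enough for reasonable reagent access. Alkali could damage basement membrane, although it is dilute and stopped at transparency. Transparency does not prove cell removal, but the DNA, histology and E-cadherin comparisons already test that.

What concerns me more is the pancreas's own load of protease precursors. Acetone disrupts membranes without reliably destroying these enzymes, and brief alkali may spare some in the centre. Two hours at 37°C in DNase buffer could then let trypsin activate the rest and digest the laminin and collagen IV outlining the lobules and ducts. I don't know how much activity will survive, but staining would reveal the damage only after the whole order was processed. EDTA would disable the DNase, whereas soybean trypsin inhibitor should leave it working.

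I'll keep the sequence and add that inhibitor at 0.1 mg/mL to the dissection PBS, rinses, DNase solution and first day's wash. I'll collect the mice in the morning, euthanize each immediately before dissection into cold PBS, and trim the splenic lobes to 3 mm, keeping twelve pieces for the order plus processing spares and native samples from three animals. With agitation throughout, the pieces get two hours in acetone, a rinse, and 10 mM NaOH just until transparent. I'll rinse them to neutral pH, give them two hours at 37°C in DNase I in its magnesium and calcium buffer, rinse again, and wash for three days in cold PBS with antibiotics, changed daily. The scaffolds go out once the spares show depleted DNA, nuclei and E-cadherin, with lobular and ductal outlines, laminin and collagen IV comparable to native tissue.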